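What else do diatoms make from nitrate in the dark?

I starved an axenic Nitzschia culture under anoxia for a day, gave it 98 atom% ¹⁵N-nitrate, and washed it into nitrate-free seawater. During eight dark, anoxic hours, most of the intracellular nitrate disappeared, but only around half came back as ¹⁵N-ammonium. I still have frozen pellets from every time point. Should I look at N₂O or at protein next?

Look at your time-zero pellets first, because the other half may be ordinary ¹⁴N-ammonium. A day of starvation does not reliably empty a diatom, and leftover nitrate dilutes the tracer you load.

Measure labeled and total nitrate in the same pellet extracts and calculate f = labeled / total. Your actual yield is the excess ¹⁵N-ammonium formed, divided by f, divided by the total nitrate consumed. For example, an apparent 48% would become 96% if f were 0.5. Use your own measured f, and pursue other products if nitrogen is still missing.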